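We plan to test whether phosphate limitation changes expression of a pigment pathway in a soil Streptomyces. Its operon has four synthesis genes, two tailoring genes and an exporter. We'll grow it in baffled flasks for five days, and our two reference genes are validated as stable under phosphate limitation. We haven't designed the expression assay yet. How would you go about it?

Most people would worry first about drifting references, but your validation covers that. I'd look instead at your wanting a single verdict on something with seven parts. That invites measuring whichever part is handiest, yet neighbours on one transcript can change in opposite directions, possibly through extra promoters, premature stops or uneven degradation.

If you picked a synthesis gene and it stayed flat while the tailoring genes climbed, you would wrongly call the pathway indifferent to phosphate. The evidence for such splits is limited and cyanobacterial, so in Streptomyces this is a suspicion to check.

Don't let the shared operon persuade you to use a marker. Put a qPCR amplicon inside each of the seven genes, or use RNA-seq with per-gene counts. Sample limited and replete flasks at a fixed hour each day, recording pigment per unit biomass and a stress indicator such as alkaline phosphatase activity. Plot each gene's fold change over time with confidence intervals, and describe a pathway-wide response only if all seven agree.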